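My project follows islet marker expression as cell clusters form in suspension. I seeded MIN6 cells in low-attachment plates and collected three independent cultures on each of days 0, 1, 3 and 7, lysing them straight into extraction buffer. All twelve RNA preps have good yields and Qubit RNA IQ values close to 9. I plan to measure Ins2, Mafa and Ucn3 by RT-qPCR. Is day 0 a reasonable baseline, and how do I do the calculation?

Best answer: Day 0 is a reasonable baseline, and ordinary relative quantification will do.

Early time points are a concern when islets have just been isolated from a pancreas. Neonatal pig preparations, for example, carry acinar cells for the first few days, and their RNase is the likely reason that early RNA is often badly degraded. IQ can miss that damage, so improving RNA looks like rising expression. Such material needs electrophoresis before reverse transcription.

You started from MIN6, an established beta cell line. There was no pancreatic digest, and there are no acinar cells to disappear over the week. That gives you no reason to presume the early samples are damaged or to move the baseline.

1. Treat the RNA with DNase and reverse transcribe the same mass from each prep in one batch.
2. Check each primer pair with a dilution series and a melt curve. You want one product and an efficiency of roughly 90 to 110 percent.
3. Run the targets and two or three reference genes in technical replicates, including no-template and no-reverse-transcriptase controls.
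4. Confirm that the reference genes hold steady across days, as you would in any time course, since aggregation can alter their expression.
5. Average the technical replicates. For each culture, subtract the mean reference Ct from the target Ct to obtain ΔCt.
6. Subtract the mean day 0 ΔCt to obtain ΔΔCt. Fold change is 2^(−ΔΔCt) when efficiencies are near 100 percent. Otherwise, use an efficiency-corrected calculation.
7. Do the statistics on ΔCt, counting independent cultures as your replicates, and show fold changes with confidence intervals.

In your methods, give the IQ values and note that integrity was not confirmed by electrophoresis. Keep all four days in the analysis.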